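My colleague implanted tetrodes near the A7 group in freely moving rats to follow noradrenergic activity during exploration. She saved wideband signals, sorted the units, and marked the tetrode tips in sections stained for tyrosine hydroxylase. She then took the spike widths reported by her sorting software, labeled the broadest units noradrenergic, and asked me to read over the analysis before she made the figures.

What stands out is that each label rests on one absolute duration. An ordinary spike can be slow throughout and rank among the broadest. The better sign of a noradrenergic-type spike, with or without a notch, is a trough that arrives late for the length of its first phase.

I suggested filtering every unit at 0.3–3 kHz and turning its mean waveform so that the main peak points up. Using one onset rule, she should time the return through baseline after the peak (D2) and the subsequent trough (D3), both from onset. Dividing D3 by D2 cancels general slowness. Ordinary units should sit near 1.5, and those beyond roughly 1.7 become candidates.

That figure comes from glass electrodes and lacks independent validation, so her tetrodes need their own calibration. With the behavioral data hidden, she should plot a histogram of the ratios and cut at the gap, leaving the units undivided if none appears. Candidates earn the label "putative noradrenergic" only where the marked site lies among stained neurons.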